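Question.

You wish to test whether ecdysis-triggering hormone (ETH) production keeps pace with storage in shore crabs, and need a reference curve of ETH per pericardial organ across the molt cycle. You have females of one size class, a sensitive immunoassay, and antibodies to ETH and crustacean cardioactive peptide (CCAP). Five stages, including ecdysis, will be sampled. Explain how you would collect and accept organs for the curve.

Model answer. Each point on the curve will stand for a whole organ, but will be measured on whatever is recovered. Where the omitted portion carries most of the target, totals fall and proportions shift toward whatever survives. In sequencing surveys of food, for example, throwing out reads from a related gene makes species that mainly yield those reads appear rare.

The omitted portion here is tissue left in the crab. Because the organs are hardest to see and most fragile near ecdysis, the curve could acquire a false trough there, followed by apparent restocking that would be attributed to synthesis.

ETH is concentrated on the anterior and posterior bars beside the branchiocardiac veins, and nearly absent from the ventral trunks. Incomplete recovery alone can resemble 95% depletion. CCAP is unsuitable as an acceptance test, since it occurs throughout and a control must share the target's location.

I would first locate the rich regions by whole-mount double immunolabeling, then dissect to preserve them. I would accept organs on intact bars alone, judged before extraction, and tabulate rejections by stage. Any stage lacking verified organs would be labeled as amount recovered, with no depletion figure.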